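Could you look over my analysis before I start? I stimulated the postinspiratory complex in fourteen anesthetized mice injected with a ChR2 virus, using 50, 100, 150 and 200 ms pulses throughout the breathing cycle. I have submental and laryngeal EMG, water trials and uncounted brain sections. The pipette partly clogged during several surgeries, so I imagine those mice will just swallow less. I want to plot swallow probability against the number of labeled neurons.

Check the mice with clogged injections first, because they could look like good swallowers. Patchy, lopsided expression can leave the submental channel active while reversing the muscle order. Counting every paired burst would then lift the low end of your plot.

Start by measuring how long the laryngeal peak follows the submental peak in the water trials. Repeat for the light trials, then regress burst length on pulse length within each mouse and pattern.

Accept a swallow when the submental peak leads, activity survives the end of your 50 ms pulse, and the slope is about zero, even if the burst is small. When both channels burst clearly, the larynx leads, and activity stays inside the pulse and grows with it, label the trial atypical mixed. Keep that distinct from mainly laryngeal responses and from no response, and mark borderline cases.

Have someone count each side blind, and give atypical mice their own plotting symbol. The link to expression is tentative, and low numbers have not been separated from imbalance, so plot against both.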